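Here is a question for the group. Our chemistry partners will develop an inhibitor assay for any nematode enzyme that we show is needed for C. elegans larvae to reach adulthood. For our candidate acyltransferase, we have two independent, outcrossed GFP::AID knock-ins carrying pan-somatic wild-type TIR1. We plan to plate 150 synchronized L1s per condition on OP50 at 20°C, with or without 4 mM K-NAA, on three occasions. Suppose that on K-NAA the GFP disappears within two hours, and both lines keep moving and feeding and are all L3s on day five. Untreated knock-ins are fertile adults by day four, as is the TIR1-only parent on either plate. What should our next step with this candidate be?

Our partners need an enzyme that larvae require to reach adulthood, so I am asking whether anything besides losing this protein could plausibly leave every treated animal at L3.

K-NAA at 4 mM could stress the worms or alter their food, and activated TIR1 could have effects of its own. However, the TIR1-only parent matures on the same compound, which answers both concerns. The tag might impair the enzyme, and wild-type TIR1 can cause some degradation without auxin, but the untreated knock-ins become fertile adults on schedule. Any basal depletion is therefore too mild to explain the result.

A background mutation would have to occur in two independent, outcrossed lines and matter only on K-NAA, which seems remote. Meanwhile, the loss of GFP within two hours shows that the intended target responds well before development stops. Some protein might persist below detection or in the germline, but that would complicate a negative result rather than this positive one.

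Could the animals merely be slow, starved or in dauer? Continued feeding argues against dauer and against a simple inability to eat. I cannot exclude eventual escape, but uniform L3s on day five, across three occasions, represent a severe block when controls are already reproducing. Watching for longer would be unlikely to change our decision.

The remaining distinction is that degradation removes the whole protein, whereas an inhibitor usually blocks only catalysis. A structural role is possible, although nothing here points to one. Catalytically dead rescue constructs would address it, but they would delay the project to answer a question beyond the agreed criterion. Likewise, identifying the responsible tissue is unnecessary for building an enzyme assay.

I would hand the acyltransferase to our chemistry partners now for assay development, with no further worm experiments first, describing the result as L3 arrest after somatic depletion from L1. I am very confident that it meets their requirement, while reproducing that arrest with a small molecule remains an expectation for their work to test.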